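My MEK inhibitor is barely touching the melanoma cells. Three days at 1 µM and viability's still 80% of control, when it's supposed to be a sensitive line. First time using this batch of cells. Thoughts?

With a new batch, my first suspicion is that the cells aren't behaving like the sensitive line, but a phospho-ERK blot will tell you where to look. Treat with vehicle and 10, 100 and 1,000 nM for 1 to 2 hours, with a second set at 24 hours, and blot phospho-ERK and total ERK. If possible, run a trusted sensitive line such as A375 alongside, using the same drug dilutions.

- If phospho-ERK falls but only the trusted line stops growing, suspect a misidentified or drifted batch. The same goes if phospho-ERK persists or rebounds strongly only in your cells. Send them for STR profiling, test for mycoplasma, confirm the expected BRAF or NRAS mutation, and thaw an early authenticated vial.
- If phospho-ERK stays down and the controls have barely multiplied, the assay is hiding the effect. MEK inhibitors often mainly arrest growth, so slow or confluent controls leave little difference to measure. Seed about 1,000 to 3,000 cells per well in 96-well plates, let newly thawed cells recover for two or three passages, and extend to five or six days with fresh drug on day three.
- If phospho-ERK stays high in both lines, suspect the compound. Check the dilution arithmetic and make a fresh DMSO stock. Also check the expected potency, since 1 µM is ample for trametinib or cobimetinib but too little for PD98059 and marginal for U0126.

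On the repeat, run a dose response from about 1 nM to 10 µM and read a spare plate on the day you add drug. That baseline is especially useful, because if the controls grew only 25%, your 80% would mean complete arrest. Count cells or nuclei as well, since ATP and MTT signals don't always track cell number.

If the controls are doubling well and the batch still resists a drug that works on the trusted line, I'd replace it from a cell bank.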